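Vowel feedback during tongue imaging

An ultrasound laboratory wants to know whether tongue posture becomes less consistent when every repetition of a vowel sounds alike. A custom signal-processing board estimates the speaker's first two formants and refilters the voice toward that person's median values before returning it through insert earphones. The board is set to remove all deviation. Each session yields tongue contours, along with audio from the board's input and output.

Treat this condition as partial attenuation until the output shows otherwise. Estimation and filtering errors can rival the small deviations being removed. A nominal clamp may leave roughly half, although that figure has narrow support and each device needs its own measurement.

Track both recordings independently offline over matching windows. Express each formant as c = 1200 × log2(F / baseline median), and calculate D = sqrt(c1² + c2²). For each speaker, divide mean output D by mean input D. Use this ratio to choose the board's setting and to interpret the tongue contours.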